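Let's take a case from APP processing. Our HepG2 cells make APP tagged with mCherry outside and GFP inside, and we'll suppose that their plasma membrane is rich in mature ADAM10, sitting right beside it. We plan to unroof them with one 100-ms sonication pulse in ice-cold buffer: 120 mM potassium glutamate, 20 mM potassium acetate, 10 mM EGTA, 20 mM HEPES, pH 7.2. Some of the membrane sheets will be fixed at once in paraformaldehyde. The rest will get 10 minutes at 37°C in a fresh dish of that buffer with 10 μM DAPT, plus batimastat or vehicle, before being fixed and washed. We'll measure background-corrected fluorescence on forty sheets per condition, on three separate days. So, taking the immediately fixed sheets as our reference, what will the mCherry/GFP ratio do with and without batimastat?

Imagine that all three days give clean sheets, steady GFP and a batimastat group that matches the reference, yet the vehicle group has lost no mCherry either. You might conclude that ADAM10 cannot cut the APP beside it. Your controls couldn't challenge that, because none shows that the enzyme works in the incubation buffer.

That buffer is the weak step. ADAM10 needs a catalytic zinc ion, and although we think of EGTA as a calcium chelator, it binds zinc even more tightly. You have 10 mM EGTA with no added metal, and the open sheets leave it free to reach the enzyme through the gap above the glass. Zinc removal isn't instantaneous, so a little cleavage could occur early on. For a substantial drop, though, the enzyme would have to keep its zinc through much of the warm incubation, and millimolar chelator is a standard way to suppress metalloprotease shedding. I expect strong inhibition.

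A flat ratio could also arise if the released ectodomain stayed trapped beneath the sheet. However, a soluble protein should diffuse out over these few micrometres within minutes, and washing helps, so sticking is more likely to blunt a drop than erase it. DAPT should keep the GFP-bearing stub in the membrane, preserving your denominator.

I therefore expect the mCherry/GFP ratio to stay close to the immediately fixed value both with and without batimastat, with at most a small fall in vehicle. Keep EGTA for the brief cold unroofing if you wish, but rinse it away and incubate in chelator-free medium or buffer with normal calcium and magnesium, plus DAPT. The vehicle ratio should then fall while the batimastat ratio stays near the reference. Running the original buffer alongside would confirm that EGTA was responsible.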